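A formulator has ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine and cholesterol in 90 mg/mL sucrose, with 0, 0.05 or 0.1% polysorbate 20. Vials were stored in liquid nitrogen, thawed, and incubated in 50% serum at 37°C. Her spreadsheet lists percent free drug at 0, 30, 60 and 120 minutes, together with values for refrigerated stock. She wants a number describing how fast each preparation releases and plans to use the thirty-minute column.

Each reading combines drug already free with drug released during incubation, so that column confounds burst and rate.

Call the starting free percentage B. Then 100 − B remains encapsulated. If a percentage f(t) of this pool escapes by time t, the reading is

R(t) = B + (1 − B/100) × f(t).

Since B = R0, rearranging gives the number she needs:

f(30) = 100 × (R30 − R0)/(100 − R0).

Now consider what controls each term. Surfactant promotes leakage during freeze-thaw, raising B. Freezing also crystallizes the retained drug, lowering the dissolved concentration that drives release. Thus f(30) should be roughly half its unfrozen value, even when R30 looks high.

If surfactant changes only B, f(t) must equal F(t), the release from the surfactant-free frozen control. She should therefore overlay B + (1 − B/100) × F(t) on each curve. Support for this behavior is limited, so replicate overlays matter.

The derivation assumes dispersed vesicles, which sucrose cannot guarantee. Polysorbate 20 and Brij 30 permit freezing, but polysorbate 80 causes agglomeration. Any replacement needs a test freeze and inspection first.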